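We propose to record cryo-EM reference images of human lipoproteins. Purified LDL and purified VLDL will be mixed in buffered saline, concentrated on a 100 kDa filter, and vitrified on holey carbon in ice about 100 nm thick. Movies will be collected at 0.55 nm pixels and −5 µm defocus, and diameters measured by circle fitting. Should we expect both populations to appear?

The proposal seeks small particles beside large ones in a projected image, an arrangement that can favour the large. For that to happen, however, plentiful smaller molecules must share the layer and overlap the targets. Plasma supplies them: after a 100 kDa filter, even with washing, its proteins leave LDL putative while VLDL and occasional vesicles show. A 35 nm size exclusion column clears them only at the price of depleting LDL.

These authors start from purified particles in saline, so the filter has no bulk plasma protein to retain. LDL is detectable in such mixtures. They should expect filled particles of about 18–25 nm alongside VLDL spheres of roughly 30–80 nm. I recommend that they concentrate, freeze and measure both classes as written.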